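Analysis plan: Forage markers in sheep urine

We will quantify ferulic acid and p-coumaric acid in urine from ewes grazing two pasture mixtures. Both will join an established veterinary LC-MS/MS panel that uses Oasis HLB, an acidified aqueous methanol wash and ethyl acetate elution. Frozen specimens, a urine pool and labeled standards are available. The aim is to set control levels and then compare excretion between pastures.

Sorbent selection will precede the choice of control levels. Both markers are phenolic acids, some of which are largely lost under these conditions even when the established panel recovers fully. We will provisionally assume recovery near one tenth. This is a weakly supported extrapolation to these compounds and to sheep, and measurement will replace it.

HLB and Bond Elut Plexa will each receive pool blanks, three pre-extraction spikes and three aliquots for post-extraction spiking. Labeled markers will avoid the dietary background. All panel compounds will be included, since polar neutrals can rank the sorbents in the opposite order. Recovery will be the pre-extraction spike area expressed as a percentage of the post-extraction spike area.

Load, wash and follow-up methanol fractions will distinguish breakthrough from incomplete elution. Substantial losses will prompt a different sorbent or eluent, as stronger controls would not improve detection in specimens.

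After low-level precision is confirmed, controls will be set from recovery multiplied by matrix factor, measured as post-extraction spike area over solvent standard area in dilute and concentrated ewe urine.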